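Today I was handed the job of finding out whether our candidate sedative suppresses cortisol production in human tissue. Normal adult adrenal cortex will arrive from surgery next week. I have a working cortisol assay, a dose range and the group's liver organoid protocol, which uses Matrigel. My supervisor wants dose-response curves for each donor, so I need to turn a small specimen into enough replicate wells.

My curves depend on having cells left to dose, so the culture format comes first. Domes suit cells that can each grow into an organoid. Adult adrenal cells have limited ability to multiply and need to cluster, which gel probably impedes. If I copy the liver protocol, I risk adherent growth and losing most of the specimen at passaging. I will use suspension.

1. I will coat 24-well plates with 1.6% Pluronic F-127 in PBS, leave them for two hours at room temperature and give them two PBS washes.
2. I will mince the tissue, digest it for 30 minutes at 37°C in 1,000 U/mL collagenase I, quench with 10% serum and filter through a 70 µm strainer.
3. My medium will be advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. It also needs, in ng/mL, WNT3A at 200, R-spondin1 at 500, EGF at 50, FGF2 at 50, FGF7 at 25 and FGF10 at 100.
4. I will plate roughly 30,000 cells per well with no matrix and change the medium every three days, saving the aggregates. If cells flatten onto the plastic during the first week, I will check my coating.
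5. At every passage, cells recovered divided by cells seeded will set that donor's split ratio and timing.
6. I will dose by passage three, since expansion then tails off however healthy things look. Extra replicates must come from extra wells at the outset.
7. Before dosing, I will confirm abundant lipid droplets, a cortisol rise with ACTH, widespread NR5A1 and CYP11B1 staining, little SULT2A1 and almost no CHGA.

These cultures are mainly fasciculata-like, without normal zonation or a medulla, so I will make no claims about aldosterone. The method also comes from just one laboratory. If the assay turns out to need a matrix, I will try it on leftover cells and compare recovery after a passage.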